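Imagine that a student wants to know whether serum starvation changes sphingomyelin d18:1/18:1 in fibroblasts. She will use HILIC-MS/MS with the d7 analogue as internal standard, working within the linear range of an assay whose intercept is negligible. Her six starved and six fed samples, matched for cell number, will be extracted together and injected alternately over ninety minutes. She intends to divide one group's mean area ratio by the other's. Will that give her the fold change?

A sphingolipid on a HILIC column should make you ask how long the run is. When a batch stretches over several plates or days, the calibration slope can drift, even with the lipid's own deuterated analogue in every well. Concentrations from such a batch call for a curve on each plate, and for using the nearest curve if quality control ratios move with the slopes.

Now look at her schedule. She has twelve extracts, made together and alternated within an hour and a half, so the two groups share a slope. With a linear response and a negligible intercept, each area ratio is that slope times the concentration. Write the starved mean over the fed mean, and the slope appears above and below the line. It cancels, and she never needs to know its value. Converting everything to concentrations first would hand her the same fold change.

She should go ahead as planned, dividing the mean starved ratio by the mean fed ratio and estimating uncertainty from her biological replicates.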